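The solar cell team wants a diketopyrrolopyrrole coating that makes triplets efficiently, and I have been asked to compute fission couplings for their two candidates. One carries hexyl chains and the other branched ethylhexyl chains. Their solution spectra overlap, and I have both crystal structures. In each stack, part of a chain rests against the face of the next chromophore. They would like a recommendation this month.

Those spectra tempt me to use methyl for both, but they cannot validate an intermolecular coupling. In perylenediimides, chains over a neighbour's core can move the coupling up to about twofold either way, enough to reverse a ranking. Hydrogen and methyl caps both miss this.

I'll keep everything out to the contacting atoms, ethyl at minimum, in the crystal geometry. I don't know how well that guidance transfers to this dye or to branched chains. Before recommending either, I'll check both couplings against the complete molecules at one cheap level and extend any cap that disagrees.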